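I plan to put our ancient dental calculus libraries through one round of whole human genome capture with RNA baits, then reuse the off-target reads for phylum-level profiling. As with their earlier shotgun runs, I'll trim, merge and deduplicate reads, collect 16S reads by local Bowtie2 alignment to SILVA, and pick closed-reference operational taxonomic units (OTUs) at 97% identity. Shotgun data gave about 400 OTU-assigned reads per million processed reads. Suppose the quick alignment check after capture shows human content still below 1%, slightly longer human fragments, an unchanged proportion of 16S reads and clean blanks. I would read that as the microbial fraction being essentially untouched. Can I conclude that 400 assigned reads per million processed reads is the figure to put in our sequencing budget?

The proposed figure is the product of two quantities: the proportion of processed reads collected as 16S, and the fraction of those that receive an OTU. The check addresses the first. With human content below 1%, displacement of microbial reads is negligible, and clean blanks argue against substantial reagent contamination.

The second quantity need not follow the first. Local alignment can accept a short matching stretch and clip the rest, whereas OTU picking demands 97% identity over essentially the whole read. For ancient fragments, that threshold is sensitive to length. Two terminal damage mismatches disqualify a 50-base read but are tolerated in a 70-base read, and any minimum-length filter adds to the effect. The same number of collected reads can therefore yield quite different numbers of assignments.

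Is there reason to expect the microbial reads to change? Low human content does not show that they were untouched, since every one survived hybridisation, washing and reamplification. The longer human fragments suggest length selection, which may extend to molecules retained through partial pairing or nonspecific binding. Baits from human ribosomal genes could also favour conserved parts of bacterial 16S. What matters is whether the reads now passing the permissive alignment are as likely to pass the strict one. Human fragment length cannot settle that, since it describes a different set of molecules, and none of the other checks examines assignment.

Argument alone gives neither the direction nor the size of any change. What has been found experimentally in captured calculus is that the assigned fraction can fall by about half, even with a steady 16S proportion and longer human fragments. The evidence is thin and the cause is not established. Host ribosomal sequence or amplification artefacts being counted as 16S is only a possibility. The reads that are assigned tend to give similar phylum proportions, so the off-target data should still serve the purpose.

I would therefore not carry 400 over. I would provisionally budget on about 200 assigned reads per million processed reads, which means doubling the depth. Before ordering, take the existing post-capture check reads through OTU picking and replace that provisional figure with the measured one. Since sequencing is paid for in raw reads, convert it using the duplication expected in the captured libraries at the intended depth.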